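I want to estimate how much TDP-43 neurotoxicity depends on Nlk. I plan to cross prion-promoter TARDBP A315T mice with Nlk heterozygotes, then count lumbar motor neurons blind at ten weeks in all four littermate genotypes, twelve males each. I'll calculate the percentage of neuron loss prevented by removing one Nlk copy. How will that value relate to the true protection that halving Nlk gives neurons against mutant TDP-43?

I first wonder whether losing an Nlk copy could simply turn down the prion-promoter transgene. That would spare neurons without making them more resistant to TDP-43. However, it would require an appreciable fall in transcription from a modest change in one kinase, and I have no particular reason to think this promoter depends on Nlk. I consider it unlikely, and human TARDBP mRNA in spinal cord would check it. Lower protein with unchanged mRNA would be compatible with real protection through better clearance.

Next I think about this line's gut dysmotility, which kills males early. If many died before counting, I would be comparing selected survivors. Ten weeks precedes most of those deaths, so I expect little bias, although I would provide gel diet and record losses by genotype.

The denominator concerns me more, because spinal motor neuron loss in this line is modest. With a rough 15 to 20% deficit and 10% variation between animals, twelve per group could leave a standard error of around 30 percentage points on the protection estimate. That limits precision without itself creating a rescue, and with no clear deficit the percentage would be meaningless.

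I expect the value to approximate the true protection of lumbar motor neurons at ten weeks, with wide uncertainty and no strong reason for systematic inflation. I would calculate each transgenic group's fractional loss against its Nlk-matched nontransgenic controls, then report one minus the ratio of heterozygote loss to Nlk wild-type loss, with a confidence interval. This measures the benefit of removing one copy, so it need not capture all the toxicity that depends on Nlk.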